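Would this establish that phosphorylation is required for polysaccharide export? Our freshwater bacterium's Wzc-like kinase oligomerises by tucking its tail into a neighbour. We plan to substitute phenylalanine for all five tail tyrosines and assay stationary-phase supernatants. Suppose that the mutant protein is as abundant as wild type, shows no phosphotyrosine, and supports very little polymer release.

**Best answer:** Degradation would be most people's concern, but you've stipulated normal abundance. The difficulty is that one surface has several duties, and confirming that you abolished one says nothing about the rest. A mutation separating the transcriptional regulator YAP from TEAD also loosens its association with SRF, and TEAD gets credit for SRF's work.

Your substitution removes phosphate sites and probably a hydroxyl contact between subunits too. Since phosphorylation can also sever that contact, a blank blot could conceal a protein that behaves as though phosphorylated. You might call an inhibitory modification essential, though only one organism supplies the precedent.

So no: phenylalanine can give the direction backwards. Retain the tail, mutate the Walker A lysine to alanine, and separately delete the phosphatase. Increased polymer in the former and reduced polymer in the latter would indicate inhibition. Build the double mutant too, which should match the inactive kinase in output and lose the phosphatase mutant's phosphotyrosine signal.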